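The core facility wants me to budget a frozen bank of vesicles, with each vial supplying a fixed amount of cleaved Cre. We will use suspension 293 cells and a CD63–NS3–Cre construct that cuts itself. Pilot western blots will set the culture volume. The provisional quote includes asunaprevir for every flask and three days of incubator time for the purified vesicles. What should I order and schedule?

I'd be paying to keep Cre tethered. Vesicles produced under asunaprevir contain barely any cleaved cargo, and three warm days add nothing appreciable, whether or not the drug was used. Drug-free cultures yield cleaved Cre, though some fusion persists, so total Cre would overstate my yield. I'll divide the bank's requirement by the pilot's drug-free yield of 38 kDa Cre per liter to get the culture volume. I'll order only enough inhibitor for a small 3 µM fusion-marker culture, cancel the incubation and freeze at −80°C straight after isolation.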